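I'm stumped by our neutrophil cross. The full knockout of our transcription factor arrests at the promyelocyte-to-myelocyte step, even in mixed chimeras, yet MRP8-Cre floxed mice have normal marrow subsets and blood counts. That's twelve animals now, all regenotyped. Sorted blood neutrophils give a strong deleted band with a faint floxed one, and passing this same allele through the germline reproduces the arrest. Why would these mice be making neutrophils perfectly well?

Most likely, MRP8-Cre deletes too late. It becomes active around the granulocyte progenitor stage, so existing protein could carry cells through the transition. Deletion in blood neutrophils doesn't tell you when the protein disappeared.

1. Sort GMPs, promyelocytes, myelocytes and mature neutrophils, then measure protein and quantify the floxed allele by qPCR. Protein persisting through promyelocytes supports late loss. Rescue by undeleted escapers is unlikely with so faint a floxed band.
2. Delete earlier with Vav-iCre or, more quickly, transduce floxed progenitors with Cre and differentiate them in G-CSF. I'd expect the arrest to return.

If promyelocytes already lack protein, the factor probably acts earlier to prepare that transition. Keep the MRP8 mice, since they could let you test its role in mature neutrophils.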